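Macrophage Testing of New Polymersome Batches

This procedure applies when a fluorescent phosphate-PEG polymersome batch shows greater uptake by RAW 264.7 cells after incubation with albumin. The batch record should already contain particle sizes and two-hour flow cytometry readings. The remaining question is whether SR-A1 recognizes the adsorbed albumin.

1. Prepare bare and coated particles, each with and without fucoidan. The bare pair is essential because saturating fucoidan can increase polymersome uptake, obscuring blockade in a coated-only comparison. Evidence for this is limited, so measure it in every run.
2. Wash cells and work without serum, which would coat the bare controls.
3. Titrate fucoidan on both preparations, including 2.5 mg/mL for 30 minutes, because inhibition may require saturation.
4. Subtract matching cell-only backgrounds. Within each biological replicate, compute R = fucoidan median / vehicle median. Test the coating-by-fucoidan interaction on log fluorescence to establish whether the responses differ.
5. Judge R(coated) against R(bare). Where R(bare) exceeds one, record a coated decrease as supporting recognition, no change as possible hidden blockade, and a comparable increase as no evidence of recognition.
6. Measure zeta potential and circular dichroism, since albumin can raise uptake by shielding negative charge without unfolding.
7. Verify viability and surface SR-A1 at the chosen dose. Confirm with knockdown or a blocking antibody, because fucoidan alone cannot identify the receptor.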